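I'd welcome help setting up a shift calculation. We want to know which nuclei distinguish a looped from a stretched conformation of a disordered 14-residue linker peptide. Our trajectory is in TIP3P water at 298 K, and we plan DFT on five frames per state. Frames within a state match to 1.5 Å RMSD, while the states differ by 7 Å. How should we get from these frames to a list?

One would normally ask whether the states are distinct enough to compare, but your RMSDs show two well-separated clusters.

Those frames match only in the part you clustered on, however. Anything else that enters a calculation varies freely, and with so few samples its variation can rival the effect you want, even if a real experiment would average it out. For you that is the solvent. It is tempting to retain nearby waters for realism, but ten different shells could make looped and stretched appear alike at nuclei where they differ.

At five frames per state, that can remove most of the discrimination, so use continuum alone. It underpredicts amide proton shifts, but the offset largely cancels, except perhaps where an amide trades water for an internal hydrogen bond.

Start with UCBShift-X, SPARTA+ and PPM, which cover fewer nuclei but can discriminate at least as well as DFT. Next relax each frame with PM7 in a frozen water shell, delete the waters, and calculate GIAO shieldings at ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4). Results elsewhere are mixed, so repeat a subset with waters to check their effect on your scatter. Finally, calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the within-state standard deviation. Do this for every nucleus, because atom type doesn't predict sensitivity, and list those above 3.29.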